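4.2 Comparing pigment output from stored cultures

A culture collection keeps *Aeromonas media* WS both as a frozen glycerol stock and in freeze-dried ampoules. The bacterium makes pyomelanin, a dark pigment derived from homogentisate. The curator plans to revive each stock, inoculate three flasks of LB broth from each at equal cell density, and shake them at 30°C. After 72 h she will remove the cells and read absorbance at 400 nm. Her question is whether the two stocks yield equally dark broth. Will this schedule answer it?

It will. The right sampling time depends on which substance is being measured, and the curator is measuring the finished pigment.

A day-three sample does mislead anyone who is looking for the precursor. When WS is shaken in LB at 30°C, free homogentisate is most abundant after about one day and cannot be detected after two, although the broth goes on darkening until the third. An investigator who searched for it only in the darkest broth could wrongly reject pyomelanin, and should sample at 24 h instead.

No part of the curator's comparison requires catching that compound. Her absorbance reading reports accumulated colour, which is still there after the precursor has gone. Moving the reading to 24 h would compare the flasks when they had barely begun to brown.

She should therefore harvest all six flasks at 72 h and clear the samples at 16,000 × g for 10 min. She then reads them at 400 nm against sterile LB, diluting them equally if necessary, and compares the two sets of three values as planned.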